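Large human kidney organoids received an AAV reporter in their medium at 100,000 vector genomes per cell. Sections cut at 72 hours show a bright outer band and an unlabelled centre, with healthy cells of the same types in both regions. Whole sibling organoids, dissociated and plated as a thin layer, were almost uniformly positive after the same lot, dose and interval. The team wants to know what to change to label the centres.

Improve physical access, for example by using smaller organoids. A cell fluoresces only if vector reaches it and then transduces it, so the labelled fraction is F = A × T, where A is the fraction reached and T is the chance of expression once reached. Poor labelling in monolayers would imply low T and justify comparing capsids, starting with AAV6. Here the plated siblings are nearly all positive, so T is near one and F ≈ A, provided plating has not changed susceptibility. Keep the vector, reduce organoid size and section again at 72 hours.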